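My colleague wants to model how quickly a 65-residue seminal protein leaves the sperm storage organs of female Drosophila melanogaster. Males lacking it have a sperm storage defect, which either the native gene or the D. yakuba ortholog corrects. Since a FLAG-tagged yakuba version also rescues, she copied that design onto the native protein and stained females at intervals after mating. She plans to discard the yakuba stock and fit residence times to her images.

The fusion that passed the rescue test is not the one she imaged. Interchangeable orthologs can respond oppositely to an identical tag, and an inactive fusion may still reach the storage organs. Her residence times could thus describe a nonfunctional protein. Before fitting, she should score its rescue against wild type, mutant and untagged complement, and prepare alternative tags and positions in case it fails completely. She should keep the yakuba stock as a declared surrogate, checking its location and timing against untagged native protein on blots of dissected organs.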